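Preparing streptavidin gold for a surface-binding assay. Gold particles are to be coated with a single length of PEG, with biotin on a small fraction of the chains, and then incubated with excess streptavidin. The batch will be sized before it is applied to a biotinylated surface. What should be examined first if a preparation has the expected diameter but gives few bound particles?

The single PEG length is the first suspect. On 25 nm radius gold, sparse biotin in an all-5 kDa coating yields particles that attach more than ten times more slowly than those with shorter background chains, even after a hundredfold streptavidin excess. Their diameter gives no sign of it.

For that system, coat fresh gold with 3 kDa background and 5 kDa biotin thiol-PEG at 1575:1. Add it slowly to stirred streptavidin at 17–170 nM, preferably the upper amount. Where lengths must match, 1.7 μM restores most activity.

For other sizes or coatings, test whether the same applies. Load the current coating and a shorter-background version for equal times, each at the usual concentration and at a micromolar one at least tenfold higher. Wash, equalise particle numbers and measure capture well below the diffusion limit, subtracting a blocked-surface control.

If everything binds weakly, investigate both coating and assay. If everything binds equally well, retain the protocol. If either change improves capture several-fold, adopt it, favouring the shorter background.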